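Binding tests are used to confirm that a mutation has spared a protein's other interactions. However, a fragment of the protein Alix touches one partner in two places. It still captures that partner after losing one contact, and so appears unharmed.

Tests of bacterial escape from acid likewise ask whether a receptor is needed. With two receptors able to drive escape, either single deletion looks harmless. In each example, success conceals which of two routes produced it.

**Exercise**

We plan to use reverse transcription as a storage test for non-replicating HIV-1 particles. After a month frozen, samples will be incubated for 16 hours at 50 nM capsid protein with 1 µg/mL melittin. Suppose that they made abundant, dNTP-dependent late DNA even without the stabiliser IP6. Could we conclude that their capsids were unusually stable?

**Solution**

No single support can be credited for an outcome that another could maintain. The capsid without IP6 is like the protein missing a contact, and leftover membrane may be the surviving contact or second receptor. We would risk overrating the stored capsids.

At this concentration of particles, melittin below about 2.5 µg/mL can allow late DNA without added IP6, although membrane protection remains a proposed explanation. Before making any stability claim, repeat at 2.5, 5, 10 and 20 µg/mL, with and without 40 µM IP6. If only the unsupplemented yield falls, suspect inadequate membrane disruption. Run the storage test, probably near 10 µg/mL, where IP6 dependence has levelled off and supplemented yield is high.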